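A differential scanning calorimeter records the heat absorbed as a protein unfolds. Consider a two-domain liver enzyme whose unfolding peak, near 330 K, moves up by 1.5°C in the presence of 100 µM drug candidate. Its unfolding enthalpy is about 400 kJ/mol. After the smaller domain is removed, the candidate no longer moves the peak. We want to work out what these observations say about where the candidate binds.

Binding to the folded state makes unfolding less favorable. For two-state unfolding with n equal, independent sites and free ligand concentration C,

ΔTm ≈ (RTm²/ΔH) × n × ln(1 + C/Kd),

where R is the gas constant. The prefactor here is about 2.3 K. One pocket with Kd = 100 µM predicts roughly 1.5°C, but so do seven sticky patches with Kd = 1 mm expressed in molar terms as 0.001 mol/L. Deleting the domain that carries them erases either effect, so truncation cannot distinguish the two.

It follows that we need a probe of stickiness. Scan both constructs with 100 µM CHAPS, matching buffer and solvent. If this detergent mimics the candidate, the scans cannot establish a site. Preferential binding to the unfolded state reverses the sign, so detergents can also lower Tm. Laboratories obtain mixed results, and you should measure the sign and size yourself.

The models do differ in saturation. Collect surface plasmon resonance data at twofold dilutions from about 200 µM, solubility permitting, and fit response = Rmax × C/(Kd + C). For one site, Rmax cannot exceed the immobilized protein response times the compound-to-protein molecular weight ratio. Assign the domain only if binding saturates within that limit.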